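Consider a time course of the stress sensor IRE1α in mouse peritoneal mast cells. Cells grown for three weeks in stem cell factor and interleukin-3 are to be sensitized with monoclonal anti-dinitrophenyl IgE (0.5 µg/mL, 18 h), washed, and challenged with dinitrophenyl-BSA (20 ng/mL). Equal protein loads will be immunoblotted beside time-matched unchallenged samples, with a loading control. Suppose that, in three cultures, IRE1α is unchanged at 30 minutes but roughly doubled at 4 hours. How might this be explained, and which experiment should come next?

The natural explanation is that IgE receptor cross-linking raises IRE1α over hours, through increased synthesis or slower turnover, as the cells rebuild their secretory contents. Thirty minutes is too short for much protein to accumulate.

Could a peculiarity of the reagents be responsible instead? The IgE is shared by the sensitized, unchallenged controls, and dinitrophenyl-BSA at 20 ng/mL would deliver very little endotoxin or other contaminant, while being a standard dose for cross-linking. That alternative is unlikely, so receptor-driven accumulation stands.

Next, measure Ern1 mRNA, which encodes IRE1α, by RT-qPCR across the same interval. An earlier rise would favour increased expression, whereas unchanged mRNA would point to translation or protein stability.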